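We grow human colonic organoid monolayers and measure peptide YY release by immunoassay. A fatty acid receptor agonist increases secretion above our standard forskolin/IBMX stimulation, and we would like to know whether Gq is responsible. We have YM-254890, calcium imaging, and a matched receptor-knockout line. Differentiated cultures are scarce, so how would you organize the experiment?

Spend your first cultures finding a stimulus that YM-254890 (YM) leaves alone. In mouse GLUTag cells, YM cuts forskolin/IBMX-evoked GLP-1 output even at 100 nM and without the receptor under study. If your organoids behave similarly, losing a third of overall secretion would cancel an intact 50% boost and falsely suggest Gq dependence. The evidence comes from one line and one inhibitor, so check directly.

1. Without agonist, test each candidate stimulus with vehicle and YM. Lead with 300 nM phorbol 12-myristate 13-acetate (PMA), which acts downstream of Gq and is spared in GLUTag cells. Two hours in 1 mM glucose is a starting point. Include your usual mixture and 50 mM KCl, a less established alternative.

2. Titrate YM against the agonist's calcium signal, beginning around 100 nM with a 15–30 minute preincubation. Take the lowest dose giving nearly full block, and make sure 15 mM KCl still raises calcium normally.

3. In both organoid lines, measure unstimulated, stimulated, and stimulated-plus-agonist release, each with and without YM. Proceed only if the chosen stimulus is spared at your final dose.

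4. Establish that the agonist's boost remains visible. If PMA conceals it, try KCl. If it appears only under forskolin/IBMX, regard the assignment as tentative and seek genetic confirmation of Gq's role.

5. For vehicle and YM separately, express the boost as 100 × (stimulated release with agonist / stimulated release without agonist − 1). Consistent shrinkage across independent differentiations favors Gq, and no change despite confirmed block weighs against it. Examine the raw concentrations too, as normalization cannot fully correct a badly depressed stimulus response.

6. Probe Gi/o with overnight pertussis toxin at 100 ng/mL, confirming that it relieves inhibition by 1 µM somatostatin. You can keep forskolin/IBMX here once you verify that the toxin spares it. Base conclusions on peptide YY, because calcium and cAMP need not track release.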